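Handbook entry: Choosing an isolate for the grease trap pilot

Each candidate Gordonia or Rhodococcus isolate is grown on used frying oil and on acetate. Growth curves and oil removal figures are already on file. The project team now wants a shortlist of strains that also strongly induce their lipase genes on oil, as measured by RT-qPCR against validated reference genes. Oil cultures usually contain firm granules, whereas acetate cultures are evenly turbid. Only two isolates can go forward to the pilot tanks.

The shortlist depends on getting intact RNA from every candidate. Beating these waxy cells with steel beads mostly gives degraded RNA or none, so a ranking could reflect extraction luck. Steps 4 and 5 matter most.

1. Try the extraction on both substrates and estimate its success rate, p. Surface hydrophobicity is a poor guide to which isolates will be difficult.
2. Grow spares to protect each triplicate. If failures are independent, the chance of at least three successes from four is p⁴ + 4p³(1 − p). At p = 0.9 this is about 95%, while p near 0.8 calls for a second spare.
3. Collect about 10 mg of wet cells. Rinse oil-grown granules with 500 µL of 0.1% Tween 80 followed by 500 µL of 0.5% NaCl to clear adhering fat. Drain every pellet fully.
4. Incubate in 100 µL of 40 mg/mL lysozyme at 37 °C for one hour, without SDS. This opens the cells reliably despite their mycolic acids, whereas brief, dilute treatments can fail.
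5. Continue with a silica column kit, starting at its lysis buffer. This pairing rarely fails, but replacing the column with TRIzol usually costs you the intact RNA.
6. Apply DNase and run controls without reverse transcriptase, because leftover genomic DNA can mask induction.
7. Check quality so that damaged samples stay out of the ranking. Expect a few hundred ng/µL in 50 µL, A260/280 over 1.8, A260/230 of at least 2.0 and a 23S:16S band ratio around 1.4–1.5. Replace samples that smear or have ratios of 1 or less.
8. Calculate normalized induction on oil relative to acetate, and weigh it alongside oil removal. Record failed extractions as missing, since they say nothing about expression.
9. Treat close scores as ties until checked with cells stabilized at harvest. Strong induction can remain visible after digestion, but smaller shifts during that hour are uncharacterized, and the procedure rests on one laboratory's experience.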